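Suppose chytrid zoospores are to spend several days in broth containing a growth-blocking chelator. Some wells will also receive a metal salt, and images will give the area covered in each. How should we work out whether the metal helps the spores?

Most people would compare areas as exposure ends. But arrested spores add no area, whatever their prospects, so equal areas cannot imply equal recovery. In one *Batrachochytrium salamandrivorans* strain, zinc or magnesium shows no rescue during five days in 20 µM phenanthroline, yet partly restores growth afterwards.

Because this depends on organism and dose, check yours across a bracket, starting at 4, 20 and 100 µM for phenanthroline. Change all wells identically to plain medium and measure again; four days later works. If metal-treated wells then outgrow chelator-only wells, report improved recovery.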